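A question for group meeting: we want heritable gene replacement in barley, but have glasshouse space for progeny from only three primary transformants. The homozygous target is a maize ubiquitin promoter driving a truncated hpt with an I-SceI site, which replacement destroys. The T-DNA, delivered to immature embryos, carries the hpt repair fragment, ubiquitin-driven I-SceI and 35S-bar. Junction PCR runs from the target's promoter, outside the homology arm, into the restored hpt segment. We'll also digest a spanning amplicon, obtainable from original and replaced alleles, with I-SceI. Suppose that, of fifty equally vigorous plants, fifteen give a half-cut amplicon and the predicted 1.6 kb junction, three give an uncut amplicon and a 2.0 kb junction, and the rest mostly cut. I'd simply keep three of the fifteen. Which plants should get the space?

The fifteen look like heterozygous replacements, but we need to ask whether a leaf with that pattern predicts the gametes. Equal vigour gives us nothing to choose by, and bar selection only tells us that the T-DNA is present. Incomplete digestion could mimic a half-cut amplicon, although it would not create a junction.

The ubiquitin promoter on the T-DNA deserves more thought. It may duplicate our primer site, but a product from the intact T-DNA should appear in most of the fifty. It also keeps I-SceI expressed long after transformation, with the repair fragment present in every transformed cell. Replacement can therefore keep occurring in scattered leaf cells, and a few are enough for a perfect 1.6 kb band. Meanwhile, ordinary end joining destroys the site too, so the uncut half need not be replacement at all. A true heterozygote would also have had to keep its other allele intact despite continuing nuclease exposure. That is possible, but the fifteen risk being mosaics, and 30% would be remarkably high for early, precise replacement in a cereal.

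In the three, we detect no intact target. That suggests both alleles changed early, leaving nothing for later cutting, which would also explain the missing 1.6 kb band. Their junction still links the promoter to restored hpt, with an extra 0.4 kb. This could arise from homologous repair on one side and end joining on the other, duplicating part of the arm. Such an allele would be imperfect, but if it formed early it should be inherited. Recombination involving the second ubiquitin promoter could instead give a misleading product, so size alone is not proof.

We should give the space to the three with the uncut amplicon and 2.0 kb junction. Before moving them, we should sequence across both junctions into the target's flanks, substituting one of the fifteen only where the event proves off target or unusable. I'm moderately confident that these three are our best chance of inheritance, and much less sure that their replacements are seamless.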